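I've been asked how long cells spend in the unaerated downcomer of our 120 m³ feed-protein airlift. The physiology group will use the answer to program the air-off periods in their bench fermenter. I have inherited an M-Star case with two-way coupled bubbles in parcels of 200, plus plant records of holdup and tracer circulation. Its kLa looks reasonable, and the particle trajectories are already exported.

First I need to read the third-law coupling exponent, n, because every transit time depends on the force driving the loop. Parcels transmit a fraction N^(n−1) of their bubbles' force. With the 0.5 that M-Star has used by default, mine would transmit about 7%. Downcomer passages could come out more than twice as long as with individual bubbles, while longer gas retention keeps kLa believable.

I'll rerun at n = 1 with the smallest parcels I can afford, checking a scaled-down version against N = 1. At full size, that exponent may destabilise the surface or produce gas fractions above one. My fallback is 0.9, but parcels of 200 would then deliver only about 60% of the force. In that case I'll run several parcel sizes and fit mean velocity to U = U₁N^β. U₁ estimates the individual-bubble velocity, though only roughly at this scale.

A lower exponent might mimic real swarm effects in such a large vessel. Evidence for that is thin, so I'll test N and n together against plant circulation and holdup. Only then will I extract air-off periods, noting that overall agreement doesn't validate local flow.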